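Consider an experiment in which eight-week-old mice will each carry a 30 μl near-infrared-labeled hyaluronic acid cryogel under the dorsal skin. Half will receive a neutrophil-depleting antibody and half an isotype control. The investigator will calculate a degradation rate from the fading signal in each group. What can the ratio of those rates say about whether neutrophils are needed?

The signal reflects events at the gel. Write its degradation rate as R(N, M), where N and M are the normal local numbers of neutrophils and macrophages. Dispensability means that R(0, M) ≈ R(N, M).

Depletion instead measures R(fN, M), where f is the implant neutrophil count in treated mice divided by that in controls. A rate ratio near one establishes dispensability only if f is zero. For the characterized cryogel and regimen, f is about one sixth at day 10, despite nearly empty blood. A small population might supply sufficient oxidant, or macrophages might, and both possibilities predict the same ratio.

So measure f in and around the implant on day 1 and near the control half-life, staining intracellular Ly6G to avoid surface masking.

If f exceeds zero, remove function. Without gp91phox, this gel barely degrades. Then remove cells and let them return. After irradiation and marrow rescue, degradation starts around three weeks later, with neutrophil arrival. Each test alters both arguments of R, so neither separates them.

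With f above zero, report oxidase dependence if the knockout stalls, and leave the lineage unassigned.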